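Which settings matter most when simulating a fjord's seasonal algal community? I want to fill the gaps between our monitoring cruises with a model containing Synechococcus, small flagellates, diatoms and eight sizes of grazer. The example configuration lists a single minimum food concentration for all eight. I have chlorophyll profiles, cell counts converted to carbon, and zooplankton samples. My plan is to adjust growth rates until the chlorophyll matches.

Make that minimum food concentration increase with grazer size before you touch growth rates. Use T = 0.012·V^0.27, which gives mmol C/m³ when grazer volume V is in µm³.

With one value for everyone, small grazers tend to quit too early. Their tiny prey, already good at capturing nutrients, can take over while diatoms dwindle. You could match chlorophyll and still fill your gaps with the wrong algae.

In the code, let F be a grazer's summed, preference-weighted prey and let X = max(F − T, 0). Its intake per unit biomass, split among those prey, is gmax·X/(X + k)·(1 − exp(−ΛX)), with maximum rate gmax, half-saturation k and Λ = 1 m³/mmol C.

Leaving other settings alone, also try 0.025 in place of 0.012, and keep the single-value run for reference. Judge them on group carbon along the fjord, seasonal succession and the zooplankton-to-phytoplankton carbon ratio. Those checks matter because the evidence is thin and comes from an upwelling model, so a fjord may behave differently.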